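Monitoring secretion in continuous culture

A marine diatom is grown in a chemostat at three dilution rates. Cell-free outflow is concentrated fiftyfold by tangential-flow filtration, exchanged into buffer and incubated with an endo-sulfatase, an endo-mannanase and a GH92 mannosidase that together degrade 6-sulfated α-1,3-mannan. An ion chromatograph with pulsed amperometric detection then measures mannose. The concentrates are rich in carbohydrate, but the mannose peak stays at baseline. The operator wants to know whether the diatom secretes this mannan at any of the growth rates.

Such traces can arise even from a strong producer. The membrane retains other polymers along with the mannan, and active enzymes can fail completely in that mixture. The chromatograph sees only what digestion releases, so these runs are inconclusive.

Enrich the glycan before adding enzymes. Load about 200 mL of filtered outflow onto an anion exchanger, wash with 1.35 M NaCl, elute with 2.5 M and desalt. For an unfamiliar strain or resin, collect salt steps and locate the mannose-rich fractions by acid hydrolysis.

The peak being measured also matters. The three enzymes release mainly mannose-6-sulfate, which must be treated with an exo-acting mannose-6-sulfate sulfatase before it appears as mannose. Subtract a heat-inactivated control, calibrate with identically digested pure mannan, and correct for measured column recovery.

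Record "not detected" only if pure mannan added to the purified sample raises the signal as much as it does in buffer. Evidence for the inhibition is limited and its cause is unidentified, but spiking the original concentrate in the same way tests it directly.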